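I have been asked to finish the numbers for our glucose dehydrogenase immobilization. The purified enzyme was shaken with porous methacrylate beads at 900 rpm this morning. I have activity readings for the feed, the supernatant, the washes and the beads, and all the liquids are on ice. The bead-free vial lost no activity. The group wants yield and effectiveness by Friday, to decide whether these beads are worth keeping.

My first impulse is to call the missing activity bound. But units can disappear in two ways: enzyme can leave the liquid, or it can stay there and stop working. Does the bead-free vial exclude the second? No, because the damage may happen only when beads are moving through the solution. Unfolding at the surface is a suspected explanation, though unproven.

If little has bound, this could roughly double my yield and halve my effectiveness. We would blame the beads for ruining bound enzyme when the real trouble was poor binding. I cannot assume that factor here, so I need protein data before calculating either figure. Our enzyme is nearly pure, which makes protein a fair measure. In lysate, selective binding would spoil that reasoning.

1. I will pool the supernatant and washes and look for precipitate, since I would otherwise count it as bound.
2. I will shake fresh beads in buffer and use that liquid as my protein blank.
3. I will measure protein and activity in replicate, multiplying by volume to get totals for the feed (P₀, A₀) and the pool (P₁, A₁).
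4. I will confirm that the washed beads' total activity, A_obs, was measured under the same conditions.
5. I will compare A₁/P₁ with A₀/P₀. Binding alone leaves them equal, so a drop beyond my scatter means dissolved enzyme was inactivated.
6. I will report yield as (P₀ − P₁)/P₀ and effectiveness as A_obs/[(P₀ − P₁) × A₀/P₀].
7. I will list (A₀ − A₁)/A₀ separately, marked as apparent.

If specific activity has dropped, I will suggest a slower run. I should compare units per gram of beads before recommending a switch, though, because faster shaking might still give the more active catalyst.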